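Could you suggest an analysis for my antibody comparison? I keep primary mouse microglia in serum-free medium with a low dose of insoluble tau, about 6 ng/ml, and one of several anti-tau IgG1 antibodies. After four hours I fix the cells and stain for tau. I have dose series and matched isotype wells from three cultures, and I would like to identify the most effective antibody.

Look for the greatest drop in staining. Within each culture, divide each candidate's above-background tau spot area per viable cell by the isotype value, subtract that ratio from one, and rank across doses.

Cells degrade tau while taking it up, and Fcγ receptor engagement accelerates disposal, often halving the signal. Poorly cleared complexes build up, so rewarding brightness can reverse your ranking.

Since masking or blocked uptake also dims cells, and the evidence is limited, confirm that tau rebounds with an effectorless variant or anti-CD16/CD32 pretreatment.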